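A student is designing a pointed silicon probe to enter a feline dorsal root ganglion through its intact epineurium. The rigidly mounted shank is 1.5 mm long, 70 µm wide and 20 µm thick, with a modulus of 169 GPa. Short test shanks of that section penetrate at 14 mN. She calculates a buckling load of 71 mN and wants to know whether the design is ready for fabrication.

**Does her fivefold margin ensure entry?**

No. It assumes a pinned tip (K = 0.7). Even sharp tips can slide on the curved sheath, and the ganglion can roll.

**Which load should she use?**

She should use the fixed-free load, π²EI/(KL)², with K = 2 and I = wt³/12. That gives 8.6 mN, about eightfold lower and below the required 14 mN.

**What should she change?**

She should increase thickness to t = [12F(2L)²/(π²Ew)]^(1/3), about 24 µm, update the penetration force F for that section, and recalculate. Her safety margin goes on top.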